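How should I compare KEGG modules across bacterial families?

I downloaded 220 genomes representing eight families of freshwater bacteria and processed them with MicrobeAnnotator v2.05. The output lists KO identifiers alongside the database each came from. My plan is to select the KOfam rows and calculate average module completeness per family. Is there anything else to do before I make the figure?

**Accepted answer**

Selecting the KOfam rows is the common shortcut, but it leaves unsupported calls in place. For profiles with no bit score threshold, v2.05 takes any hit, even one with an e-value above 1, and still labels it KOfam. A single-KO module can then look complete in family after family.

The main fix is to make an exclusion list of all KOs without a numeric threshold in your release's metadata and apply it to every genome. To keep one, search its profile against the sequences it was built from and require your hits to reach the minimum score. If that is impractical, label the dependent modules unassessed.

Hits that pass ordinary thresholds can stay. For proteins left blank, go back to unfiltered output and select hits with E ≤ 1e-5 and score ≥ 0.5 × threshold. Annotate only when exactly one distinct KO remains. Expect very roughly a tenth more annotated genes, varying by family.

Finally, recalculate using the lowest-e-value accepted hit per protein. The relaxed cutoffs have only computational support, so check alignments behind any headline difference.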